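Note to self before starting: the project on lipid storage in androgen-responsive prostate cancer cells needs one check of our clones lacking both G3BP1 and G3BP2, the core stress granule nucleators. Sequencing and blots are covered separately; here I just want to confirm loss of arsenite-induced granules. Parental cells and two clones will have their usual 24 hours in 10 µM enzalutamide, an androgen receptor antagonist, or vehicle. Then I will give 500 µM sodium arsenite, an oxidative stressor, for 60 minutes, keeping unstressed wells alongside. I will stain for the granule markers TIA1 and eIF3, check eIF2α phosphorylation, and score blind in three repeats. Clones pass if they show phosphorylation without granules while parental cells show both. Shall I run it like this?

The expectation that G3BP1/2 double knockouts lack granules comes from stresses that act through eIF2α phosphorylation, mostly in lines such as U2OS. It is known not to hold for every stress, since osmotic shock and heat can still produce granules in such cells. Arsenite at 500 µM for an hour is the standard G3BP-dependent case, so the question is whether prostate cells or enzalutamide change anything essential.

Enzalutamide could stress the cells itself, or alter translation enough to change their arsenite response. If it produced granules alone, the unstressed drug-treated wells would show them. If it suppressed granules generally, the treated parental cells would fail to form them, and the clones could not pass under that condition. The vehicle arm gives the conventional test either way, so the pretreatment cannot quietly manufacture a pass.

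A clone might instead lack granules because it no longer senses arsenite, perhaps through an unrelated change acquired during cloning. Requiring eIF2α phosphorylation deals with the main form of that worry, and having two clones makes a coincidental defect further downstream less likely. A rescue would strengthen a mechanistic claim, but this check only asks whether the expected phenotype is present.

The markers could also mislead. Staining for G3BP itself would be circular, but TIA1 and eIF3 remain in the knockouts and together distinguish stress granules from most other foci. Lipid droplets are worth a thought in this project, since they could displace cytoplasm and make staining look patchy. They would appear mainly as unstained holes, however, and would also be there without arsenite, so they should not mimic induced puncta positive for both markers.

Finally, this line might respond weakly to the usual dose. The parental requirement would expose that as a failed assay, and blind scoring over three repeats is enough for what should be a nearly all-or-none difference.

None of these objections survives the controls already included, and I am confident the result will be interpretable. Run it as written.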